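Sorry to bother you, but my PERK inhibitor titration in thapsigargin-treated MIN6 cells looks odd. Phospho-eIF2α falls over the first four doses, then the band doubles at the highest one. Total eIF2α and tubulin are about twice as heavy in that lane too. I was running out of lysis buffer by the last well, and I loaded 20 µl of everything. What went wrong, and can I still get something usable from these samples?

That lane almost certainly has twice as much protein in it. The last well got less lysis buffer, so its lysate was more concentrated, and all three bands rose together. Your samples should be fine.

Divide phospho-eIF2α by total eIF2α in each lane, using an unsaturated exposure. If both doubled relative to the fourth dose, the ratio is unchanged and inhibition has simply levelled off.

For a presentable blot, the best route depends on what you have left:

- With plain lysate, run a BCA assay, equalise the concentrations and load 15–20 µg per lane.
- If everything is already in sample buffer, dilute the last sample with an equal volume of 1× sample buffer and load 20 µl again.
- If nothing remains, use the ratios from this blot, noting the uneven loading, and confirm the top dose in your next replicate. Leave that point out if its bands are saturated.

Should the ratio still rise with even loading, test the top dose without thapsigargin. Some PERK inhibitors, including GSK2606414, activate GCN2 at micromolar concentrations, in which case you should use the lowest dose that gives full suppression.

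Next time, make about 20% more lysis buffer than you need, with phosphatase inhibitors already added, so every well gets the same volume.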